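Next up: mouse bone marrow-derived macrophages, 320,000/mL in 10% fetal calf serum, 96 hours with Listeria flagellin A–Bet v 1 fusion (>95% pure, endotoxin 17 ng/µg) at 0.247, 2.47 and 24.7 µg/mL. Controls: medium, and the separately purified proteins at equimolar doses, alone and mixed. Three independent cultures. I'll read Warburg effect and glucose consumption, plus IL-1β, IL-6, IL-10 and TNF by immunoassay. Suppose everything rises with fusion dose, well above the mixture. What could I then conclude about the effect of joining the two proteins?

Comparing a fusion with an equimolar mixture assumes that the proteins are the only active things being added. That works for clean preparations, or for cells indifferent to bacterial contaminants. Here I have macrophages, which are extremely sensitive to endotoxin, and the 95% purity figure describes only the protein.

So I'll work out the exposure. At 17 ng/µg, the three doses bring about 4.2, 42 and 420 ng/mL of endotoxin. Mouse marrow macrophages respond to roughly 0.1 to 1 ng/mL, and 10 to 100 ng/mL is a usual deliberate stimulus. The serum supplies LPS-binding protein and soluble CD14 to help. Even if this endotoxin were tenfold less potent than standard LPS, the upper doses would remain active. It drives glycolysis, glucose consumption, acidification, TNF, IL-6 and IL-10, and primes IL-1β production, so it could produce the whole pattern, rising with dose.

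Does the mixture control for that? Those proteins were purified separately, so matching their molarity doesn't match their endotoxin. If they are cleaner, the fusion could win without the linkage doing anything. Nor can I assume flagellin signalling will dominate, since these macrophages generally respond weakly through TLR5 and strongly through TLR4. Joining the proteins might truly change uptake or signalling, but these readouts wouldn't distinguish that from contamination.

I could conclude only that this fusion preparation stimulates more than the mixture, with endotoxin sufficient to explain much or all of the difference. To test joining itself, I'd measure endotoxin in every preparation and reduce it to roughly 0.01 ng/mL or less in the well, or repeat the comparison in TLR4-deficient macrophages. I'd also include LPS alone and the mixture spiked to the fusion's endotoxin level at each dose. Only an advantage that survives those comparisons could be credited to the linkage.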